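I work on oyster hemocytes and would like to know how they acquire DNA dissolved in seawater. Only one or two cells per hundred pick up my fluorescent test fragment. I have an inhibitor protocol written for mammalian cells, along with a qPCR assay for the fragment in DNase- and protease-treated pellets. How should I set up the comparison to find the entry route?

Begin by finding doses that leave hemocyte membranes intact, since tolerance differs between cell types. With uptake so rare, slight drug damage among the other cells could admit enough DNA to erase any decrease, even after digestion.

1. Measure the competent fraction, f, after protease stripping, with confocal confirmation.
2. Titrate several drugs per pathway, adding an impermeant dye alongside the DNA. Estimate the newly leaky fraction, d, and those cells' probe brightness relative to competent cells, k.
3. Calculate kd/f, the approximate amount leakage adds to your treated-to-control ratio. To see a halving, keep it far below 0.5. Reject doses that increase DNA-positive counts or cause fluorescence in unrelated channels.
4. Switch drugs or sort intact cells if necessary. Then apply DNase followed by proteinase K, and normalize the fragment to an oyster genomic locus.
5. Name a route only after independent inhibitors repeatedly lower internal DNA. A surge probably reflects injury.

These precautions are untested extensions of sparse mammalian evidence, so check your qPCR against microscopy and cell counts.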